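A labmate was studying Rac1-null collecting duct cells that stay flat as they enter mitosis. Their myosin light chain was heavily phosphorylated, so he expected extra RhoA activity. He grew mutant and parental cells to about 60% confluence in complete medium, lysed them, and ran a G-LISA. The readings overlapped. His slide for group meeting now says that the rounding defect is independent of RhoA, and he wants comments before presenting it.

The slide claims more than the assay shows. His defect appears at division, but his lysate pooled every cell cycle phase. Rac1 loss can raise RhoA specifically in G2. With otherwise equal activity, a k-fold rise in a fraction f of cells reads as 1 + f(k − 1), so doubling it in one cell out of eight adds only about 12%. He needs to measure G2 cells directly.

1. He should seed both lines to finish subconfluent at similar density, with constant serum. Starvation would deplete G2 cells.
2. He should time three conditions per line to end together. One receives vehicle. One is held at G1/S with 2 mM thymidine for 16–18 hours, an 8–9 hour release, and a second block. One is held in G2 with about 9 µM RO-3306 for 16–20 hours.
3. A pilot should establish the shortest blocks that give comparable enrichment by DNA content without killing cells.
4. He must harvest G2 cells as the block ends. Mutants can reach mitosis within roughly a quarter of an hour of washout, well ahead of controls, so waiting compares different phases. Nocodazole is unsuitable because it holds cells in mitosis, where these mutants tend to die.
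5. He should lyse rapidly on ice, equalize protein, and compare genotypes within each condition in at least three independent experiments.
6. Matched blots should show cyclin E at G1/S, and cyclin B1 with little phospho-histone H3 in G2. He should also measure cleaved caspase 3, total RhoA, and phosphorylated over total myosin light chain.

The G2 pattern rests on limited evidence, and arrest itself can alter signaling. He should therefore test whether Y-27632 or 5 µM blebbistatin rescues rounding in unsynchronized cells. For now, the slide should say only that asynchronous cultures showed no detectable difference.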